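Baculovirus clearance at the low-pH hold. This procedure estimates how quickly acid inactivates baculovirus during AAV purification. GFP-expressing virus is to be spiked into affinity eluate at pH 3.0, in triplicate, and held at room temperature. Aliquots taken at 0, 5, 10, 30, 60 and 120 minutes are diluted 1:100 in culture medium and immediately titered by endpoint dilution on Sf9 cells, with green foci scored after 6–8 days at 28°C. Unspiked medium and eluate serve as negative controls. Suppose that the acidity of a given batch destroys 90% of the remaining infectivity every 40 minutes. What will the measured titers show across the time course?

Acid damages the envelope proteins that baculovirus needs for entry, and dilution 1:100 into medium ends the exposure, so each titer records the infectivity left at sampling. Standing at room temperature could in principle add to the loss, but baculovirus ordinarily keeps for days under those conditions, making two hours negligible beside the acid effect.

Titers will therefore fall along a straight line on a logarithmic plot. Relative to time zero, the reductions will be about 0.13, 0.25, 0.75, 1.5 and 3 logs at 5, 10, 30, 60 and 120 minutes. The first two may lie within assay scatter. Given a sufficient spike, the final sample will show about 0.1% of the starting titer.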